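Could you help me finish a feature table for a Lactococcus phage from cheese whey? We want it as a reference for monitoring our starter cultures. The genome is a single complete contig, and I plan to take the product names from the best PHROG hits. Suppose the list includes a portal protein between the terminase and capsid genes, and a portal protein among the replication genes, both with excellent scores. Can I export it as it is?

Check the second portal first, as phages normally encode one. A family can carry a wrong name however well your protein matches it, though whether that applies here is unknown. Search that protein's profile against pdb70, taking the first hit above 80% probability with an E-value below 1e-3, and examine coverage and neighboring genes. If a broad match and the neighbors agree on another job, assign it as putative and note the PHROG label. If they support a portal, keep the name. With conflicting evidence or just a small matching domain, write "function uncertain".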